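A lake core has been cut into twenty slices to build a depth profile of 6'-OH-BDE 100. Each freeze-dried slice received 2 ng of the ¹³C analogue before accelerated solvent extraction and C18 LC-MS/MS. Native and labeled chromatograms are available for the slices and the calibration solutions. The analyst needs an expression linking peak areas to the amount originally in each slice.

This congener has undergone accelerated solvent extraction, which enhances its conversion, labeled or not, into a slightly earlier-eluting, unidentified OH-pentaBDE.

If a fraction f converts, an amount N gives parent area proportional to (1 − f)N and product area proportional to fN. Parent-only ratios therefore require equal conversion and measurable surviving parent. Adding the areas eliminates f.

Hence, locate both peaks from each injection's label and calibrate R = (native parent + product)/(labeled parent + product), counting only confirmed, coeluting native peaks. The cancellation assumes similar responses, which remains untested, so verify accuracy with matrix spikes.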